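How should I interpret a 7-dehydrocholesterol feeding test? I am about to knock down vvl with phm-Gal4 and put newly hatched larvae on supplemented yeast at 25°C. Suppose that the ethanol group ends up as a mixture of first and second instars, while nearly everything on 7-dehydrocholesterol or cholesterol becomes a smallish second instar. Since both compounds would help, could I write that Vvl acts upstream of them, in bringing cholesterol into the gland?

No, that outcome would not tell you where Vvl acts. It is what happens when the ecdysone pathway is broadly weakened, as it is in this knockdown. Both sterols get most animals through one molt, likely because RNAi leaves some enzyme activity for the additional substrate to feed. Your ethanol group would itself show that the second instar is a low hurdle.

Add an ecdysone group, using 100 µg in a paste of 30 mg dry yeast, 57 µl water and 3 µl ethanol. Run replicate plates of 30 larvae and stage them on day 5. Then ask how close each sterol comes to ecdysone in the proportion reaching the third instar, allowing for variation between plates. Expect the hormone to work efficiently and the sterols to fall well short.

A real supply defect looks different, because cholesterol restores normal development. An npc1a knockdown run alongside should show you that and verify your paste. For the result you describe, write that the sterols partly compensate, and drop the claim about import.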